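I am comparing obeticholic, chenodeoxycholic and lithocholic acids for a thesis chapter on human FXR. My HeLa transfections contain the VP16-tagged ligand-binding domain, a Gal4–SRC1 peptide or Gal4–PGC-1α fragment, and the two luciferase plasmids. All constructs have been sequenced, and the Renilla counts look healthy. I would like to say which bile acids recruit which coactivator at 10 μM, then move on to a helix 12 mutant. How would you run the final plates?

Most people would use exactly those plasmids and trust obeticholic acid to reveal any real interaction. I would add an RXRα expression plasmid first. Without it, PGC-1α can stay at vehicle level in HeLa cells even with that potent agonist, and your two natural bile acids can falsely appear unable to recruit SRC1.

RXR looks dispensable because Gal4 anchors the complex to DNA. However, dimerization is coupled to ligand and coactivator binding, and the cells may have too little RXR for overexpressed FXR. That explanation remains unproven, and the evidence extends to just one line and two coactivator constructs, so begin with a pilot.

1. In 96-well format, use 50 ng UAS–firefly reporter and 5 ng of each fusion per well. Include 1 ng Renilla plasmid unless your Gal4 backbone supplies it.
2. Add RXRα with no Gal4 or VP16 attached. The starting amount, about 5 ng, comes from transactivation work, so try 0, 2.5, 5 and 10 ng, topping up with empty vector.
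3. Wait 24 hours, then give each coactivator mix vehicle, obeticholic acid or lithocholic acid. Measure both luciferases after another 24 hours.
4. Divide each treated firefly/Renilla ratio by the vehicle ratio from the identical mix. Look at the vehicle values too, in case RXR moves them.
5. Take the smallest RXR amount that gives a clear, reproducible response, and use it for every ligand and for your mutant.
6. Swap VP16–FXR for empty VP16, leaving RXR in, to verify that the signal needs FXR.

If obeticholic acid stays flat, investigate RXR before uptake, since these unconjugated acids need no added transporter. Keep both coactivators for the mutant, because it could lose just one, and follow any loss with a Gal4–RXR plus VP16–FXR dimerization test. In your chapter, write "recruitment in the presence of RXR", since RXR may also touch the coactivator.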